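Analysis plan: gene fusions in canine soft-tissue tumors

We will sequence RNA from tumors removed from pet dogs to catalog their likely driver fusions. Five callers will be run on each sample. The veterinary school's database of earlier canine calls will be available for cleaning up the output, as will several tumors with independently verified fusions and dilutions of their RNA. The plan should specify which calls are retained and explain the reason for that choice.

A database of fusion calls records how often software reported a pair, which can differ from how often tumors carried it. A real fusion can therefore look common and be filtered out, even with several callers agreeing in the new sample. The likely reason is that one noisy caller's false calls pile up, but that explanation is unproven. The loss itself is known from one human gene pair in a synthetic control, so we will test for it in dogs.

We will match unordered gene pairs and select a vote threshold using our verified tumors, avoiding unanimity because it loses real fusions. We will then remove pairs found in over 10% of earlier cases, same-strand neighbors under 200,000 bases apart, and calls lacking four reads in every caller. These values come from human pediatric work. We will check that our commonest real driver lies below the frequency limit.

Our principal safeguard will be a list of known pathogenic pairs, exempt from all three filters when at least two callers agree. It protects those pairs whatever inflates their frequency. Single-caller detections of listed pairs will be reviewed separately, and all rescues will be confirmed independently.

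The list cannot protect undescribed canine drivers or guarantee detection of very dilute fusions. We will therefore analyze the verified tumors and dilutions with no filters, with filters, and with filters plus the exemption. Each loss will be assigned to a filter from its database frequency, gene spacing and read support.

Any positive lost to frequency will be listed, and its past calls broken down by caller. If one caller dominates, we will try a database rebuilt from agreed calls. Since this is not an established remedy, all positives will then be retested without the exemption. If none is lost to frequency, the database will stand, cleared for those pairs only. Under either outcome, the final catalog will be generated with the exemption active.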